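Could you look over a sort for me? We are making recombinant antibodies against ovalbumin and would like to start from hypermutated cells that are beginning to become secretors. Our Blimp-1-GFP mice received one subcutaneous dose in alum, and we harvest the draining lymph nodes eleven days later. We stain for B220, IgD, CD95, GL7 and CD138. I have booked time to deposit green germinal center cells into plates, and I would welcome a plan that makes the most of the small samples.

Your most important decision concerns cells with little GL7. That marker seems to fade as Blimp-1 increases, so a standard germinal center gate loses mutated cells nearing secretion. Reporter brightness separates those from their largely germline neighbors.

1. Select B220-positive, IgD-low, CD95-positive events with no GL7 requirement.
2. Display GL7 against GFP, defining background with germinal center cells from an immunized wild-type mouse. Let the appearance of CD138 guide the split between dim and bright.
3. Where GL7 is positive, take both dim and bright cells. Where it is low or absent, take only bright cells.
4. Leave out the B220-intermediate, CD138-positive plasma cell cluster, and record index data to resolve borderline events.
5. Deposit directly for PCR, since bright cells grow poorly on feeders.

These gates rest on limited spleen work with another antigen, so pilot them in your nodes. Sequence retained and rejected fractions, with follicular cells as the error control and GFP-negative germinal center cells as the mutated reference. Finally, test the antibodies for ovalbumin binding, because mutation does not establish specificity.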